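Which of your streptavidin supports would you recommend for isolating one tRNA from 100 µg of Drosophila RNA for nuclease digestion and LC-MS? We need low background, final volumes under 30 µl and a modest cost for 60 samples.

I'd choose high-capacity streptavidin agarose or Sepharose in small spin columns. I'm not a supplier, but Cytiva Streptavidin Sepharose High Performance and Pierce High Capacity Streptavidin Agarose both suit this job. They have low nonspecific binding, and at 5 to 10 µl of settled resin per sample, 1 ml covers all 60.

Start with 100 to 200 pmol of biotinylated probe per 100 µg of total RNA. Denature briefly, hybridize in 6× SSC at about 50°C, then capture for 30 minutes. Wash three times in lower salt and twice in cold 100 mM ammonium acetate to remove sodium. Spin the resin dry and elute twice with 10 µl of water at 70°C, leaving room for enzymes and buffer. Digest the eluate, since digesting on the resin releases more probe-derived nucleosides.

Magnetic beads such as Dynabeads MyOne Streptavidin C1 are better if you want plate handling or elution in 10 µl or less, though they cost more per pmol of probe bound.

Pilot two samples alongside a no-probe control and a no-RNA blank, and check purity on a urea gel. Expect only tens to a few hundred nanograms, so use low-binding tubes.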